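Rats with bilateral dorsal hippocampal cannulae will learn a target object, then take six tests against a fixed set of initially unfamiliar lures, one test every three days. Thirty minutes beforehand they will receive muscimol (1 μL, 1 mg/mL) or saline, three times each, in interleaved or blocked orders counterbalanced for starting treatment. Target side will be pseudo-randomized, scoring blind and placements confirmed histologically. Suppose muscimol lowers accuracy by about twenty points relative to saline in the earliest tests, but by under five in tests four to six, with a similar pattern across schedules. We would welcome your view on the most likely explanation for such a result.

Both lure experience and drug exposure accumulate across tests, so tolerance deserves consideration. Each infusion delivers about 9 nmol of muscimol at 9 mM. Even after hundredfold dilution, that exceeds the roughly micromolar concentrations that activate GABA-A receptors. Its action lasts hours, against 72 hours between tests, so at most two earlier doses are unlikely to remove three quarters of the effect. More decisively, rats in the saline-first block receive their first muscimol at test four. Tolerance predicts a full twenty-point deficit in them, which conflicts with the similar pattern across schedules.

Delivery could also deteriorate through scarring after any infusion, including saline. However, muscimol is small and spreads roughly a millimetre or more, well beyond a thin glial scar. Widespread failure by the fourth infusion is unlikely if flow and histology are normal.

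Meanwhile, every rat reaches test four with three sessions of practice against the same lures, whatever its drug history.

The most likely explanation is therefore experience with the lures. Disrupting dorsal hippocampal activity impairs discrimination while they are unfamiliar, but practised discriminations can be supported largely by other circuits, plausibly including perirhinal cortex and striatum. Introducing new, comparably similar lures should restore the deficit.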